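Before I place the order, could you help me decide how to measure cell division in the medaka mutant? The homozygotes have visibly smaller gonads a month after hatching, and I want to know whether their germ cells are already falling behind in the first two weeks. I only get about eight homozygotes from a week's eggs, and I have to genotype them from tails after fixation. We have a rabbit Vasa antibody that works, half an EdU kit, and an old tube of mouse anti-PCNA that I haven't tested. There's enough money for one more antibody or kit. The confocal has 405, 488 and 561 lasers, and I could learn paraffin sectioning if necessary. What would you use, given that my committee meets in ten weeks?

Buy a mouse monoclonal against phospho-histone H3 (Ser10), and make total Vasa-positive germ cell counts your main result. Counts directly show whether the mutants are falling behind, while pH3 pairs with your rabbit Vasa and adds a division measure on the same fish. Mitotic figures may be sparse, so also score nuclei stained throughout, and treat that index as supporting evidence.

Fix at hatching and at 14 days in 4% PFA overnight, genotype the tails, and stain opened trunks as whole mounts with DAPI, Vasa in 488 and pH3 in 561. Start pH3 around 1:500 and take stacks through the whole gonad. Type the tails for dmy too, because XX larvae already have more germ cells than XY at hatching, which could swamp your effect.

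Four weeks of eggs gives about 32 homozygotes, or eight per sex at each age. Start collecting now and the last will be fixed by about week eight. Work out the staining on spare siblings meanwhile, and image as you go.

Try your EdU on those spares too, at about 400 µM for six hours, checking that the dye suits your lasers. In larval zebrafish, a bath can label the soma yet miss dividing germ cells. That varies between labs and may not apply to medaka, so check the Vasa-positive cells themselves. If they label clearly, EdU is the better option should pH3 positives prove too rare. I would skip paraffin and the old PCNA unless both fail. If division looks normal but counts fall, cell death is the next thing to examine.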